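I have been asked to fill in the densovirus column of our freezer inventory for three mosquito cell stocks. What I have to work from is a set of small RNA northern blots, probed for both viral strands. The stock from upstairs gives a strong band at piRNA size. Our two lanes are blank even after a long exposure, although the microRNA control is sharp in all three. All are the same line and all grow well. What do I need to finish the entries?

First I need to test each stock directly by PCR or RT-PCR, with two viral amplicons, a host gene, and positive and no-template controls. The blots show only what the silencing pathways have processed. Persistently infected cells can make essentially no densoviral small RNAs, even when another stock of the same line makes plenty, so the upstairs band cannot clear our two. A longer exposure won't reveal RNA that was never made. For now I will enter ours as "undetermined; no viral small RNAs detected." A confirmed positive PCR will override a blank lane.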